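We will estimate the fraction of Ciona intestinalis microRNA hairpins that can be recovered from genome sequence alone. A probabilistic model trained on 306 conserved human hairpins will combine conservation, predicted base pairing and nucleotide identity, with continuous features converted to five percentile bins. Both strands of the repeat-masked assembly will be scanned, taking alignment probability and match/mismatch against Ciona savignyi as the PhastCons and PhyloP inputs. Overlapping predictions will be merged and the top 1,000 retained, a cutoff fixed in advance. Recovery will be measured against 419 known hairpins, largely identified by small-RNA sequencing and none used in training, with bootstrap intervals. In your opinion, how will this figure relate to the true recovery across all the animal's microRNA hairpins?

The figure should be a reasonable estimate of this pipeline's recovery across the animal's hairpins, erring somewhat high if anything.

The benchmark is largely independent of the predictor. None of the 419 hairpins was used in training, the cutoff is fixed in advance, and small-RNA sequencing finds microRNAs whether or not they are conserved in C. savignyi. A set of 419 is also large for an invertebrate and probably covers much of the repertoire. Hairpins still undiscovered will tend to be weakly expressed and less conserved, which accounts for the possible upward lean.

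One might wonder whether a two-species alignment carries enough information to stand in for PhastCons and PhyloP. It is coarser, but the two Ciona species are divergent enough for a preserved hairpin to stand out from neutral sequence, percentile binning reduces differences in scale, and pairing and nucleotide features also contribute. More importantly, weak scores would lower recovery for known and unknown hairpins alike. The benchmark would register that loss, so the estimate would remain valid even if performance were poor.

Keep all 419 in the denominator, counting masked or unaligned hairpins as misses, and report the fraction as sensitivity within the top 1,000 predictions. The 95% bootstrap interval should be roughly five percentage points either side at 50% recovery, and narrower towards the extremes. The design is sound for that purpose.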